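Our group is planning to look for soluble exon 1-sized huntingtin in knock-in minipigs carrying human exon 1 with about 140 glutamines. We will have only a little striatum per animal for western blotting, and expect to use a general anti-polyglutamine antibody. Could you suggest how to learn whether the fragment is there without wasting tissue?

A long repeat doesn't ensure detection by a polyglutamine antibody. In truncated 140Q mouse brain, 1C2 can miss the exon 1-sized fragment that mEM48 picks up. Results vary by lab, and that advantage is unproven in pigs, so treat it as your starting point and include controls.

Blot young animals' tissue onto nitrocellulose, as PVDF can lose the fragment. Believe a band only if it tracks a repeat-matched exon 1 standard and is missing from wild-type pig. Spend your first aliquot on mEM48.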